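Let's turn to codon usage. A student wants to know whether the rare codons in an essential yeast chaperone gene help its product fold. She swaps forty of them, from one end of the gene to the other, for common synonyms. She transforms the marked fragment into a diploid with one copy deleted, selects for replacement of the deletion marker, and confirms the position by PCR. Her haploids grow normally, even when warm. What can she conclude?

A correctly placed marker need not bring every linked change with it. The diploid's intact copy offers a template for restoring original codons, and junction PCR would look identical. Her cells might be thriving on the very codons she meant to remove.

She should sequence the complete gene in haploids from several independent transformants, checking all forty positions before interpreting growth. If original codons keep returning, she should supply the recoded gene, with its native promoter, on a centromeric plasmid. She then recovers deletion haploids carrying it, resequences, and compares them with wild type on that vector.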